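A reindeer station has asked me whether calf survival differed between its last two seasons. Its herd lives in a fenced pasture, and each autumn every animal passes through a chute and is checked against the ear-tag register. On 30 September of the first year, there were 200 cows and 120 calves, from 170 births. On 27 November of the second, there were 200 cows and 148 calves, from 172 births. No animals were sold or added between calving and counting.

The counts fall about two months apart in the season, which would make me cautious with aerial surveys of wild caribou. There, crews classify whichever groups they find, and mothers may join visible groups later than other cows. The observed ratio can then increase over autumn while the number of living calves falls, so a date effect has to be estimated.

Here, every animal goes through the chute and is checked against the register. A cow that keeps to herself is counted along with her calf in either month. There are no overlooked calves to turn up later, and subtracting a slope borrowed from aerial surveys would introduce error.

I will simply divide living calves by births. That gives 120/170, or about 71%, and 148/172, or about 86%. The ordinary 95% interval for a difference in proportions puts the gain at roughly 7 to 24 percentage points. The second cohort also had longer in which to die, so its survival to 30 September was at least 86%. I will report higher survival in the second season and state both counting dates.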